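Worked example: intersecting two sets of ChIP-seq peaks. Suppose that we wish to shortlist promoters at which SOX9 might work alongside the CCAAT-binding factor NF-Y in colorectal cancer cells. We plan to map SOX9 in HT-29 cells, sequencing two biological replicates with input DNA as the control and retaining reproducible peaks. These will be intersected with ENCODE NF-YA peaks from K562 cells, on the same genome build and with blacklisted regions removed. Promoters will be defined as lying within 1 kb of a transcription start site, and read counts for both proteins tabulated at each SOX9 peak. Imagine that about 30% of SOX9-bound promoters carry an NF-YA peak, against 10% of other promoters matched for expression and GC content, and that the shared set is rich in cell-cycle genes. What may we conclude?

Consider what NF-Y encounters in each cell. In both K562 and HT-29, it finds the same CCAAT boxes in largely the same open housekeeping and cell-cycle promoters. Lineage-specific sites will differ, but your promoter restriction favours the conserved ones. Mismatches should mostly blur the overlap, and they are unlikely to manufacture a threefold enrichment.

SOX9, meanwhile, moves on and off chromatin until fixation catches it, and it could be trapped incidentally at busy promoters. That would need to favour NF-Y promoters substantially over others of similar expression and GC content, so your matching makes it a less likely explanation. Even so, the two proteins could visit the same promoter at different moments or in different cells.

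You may conclude that SOX9-bound promoters in HT-29 are about three times as likely as comparable promoters to be NF-Y targets, as mapped in K562, and that the shared set is a sound shortlist. Its cell-cycle character fits NF-Y's known preferences, so it is not separate evidence of cooperation. Rank candidates using the read counts, confirm NF-YA at the best ones by ChIP-qPCR in HT-29, and use re-ChIP and depletion to test whether the proteins bind and act together.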